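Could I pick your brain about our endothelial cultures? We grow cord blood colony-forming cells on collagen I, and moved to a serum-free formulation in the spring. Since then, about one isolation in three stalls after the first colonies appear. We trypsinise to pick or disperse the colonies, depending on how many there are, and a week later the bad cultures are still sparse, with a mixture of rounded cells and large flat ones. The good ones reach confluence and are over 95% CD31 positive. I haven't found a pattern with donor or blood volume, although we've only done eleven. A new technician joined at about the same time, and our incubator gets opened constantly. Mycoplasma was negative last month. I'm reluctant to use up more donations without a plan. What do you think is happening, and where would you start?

My best bet is trypsin damage at that first passage. Serum used to neutralise it for you, and your new medium may not, so carryover can injure cells and digest their attachment proteins. Use TrypLE for three to five minutes, or follow trypsin with soybean inhibitor, then spin at 300 g for five minutes and resuspend. Always replate on fresh collagen, since colonies dispersed in place land on an enzyme-treated surface without serum proteins to replenish it.

Next is sparse replating, which encourages the large, flat, senescent appearance. Aim for at least 5,000 cells per cm², putting small picks into 48- or 96-well plates. Third, the medium may support weaker colonies poorly, and some naturally have little growth left.

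Start by checking all eleven records for picked versus dispersed, fresh versus original well, colony count and operator. Watch each other do a passage too. The incubator is less likely, given the timing of the stall.

Then split a good early-passage culture, which costs no donations. Compare your current method with inhibited, washed cells on fresh collagen, each at normal and low density. Poor attachment next morning suggests enzyme or surface, while stalling only when sparse suggests density.

If that doesn't settle it, try collagen plus 10 µg/mL fibronectin, or 5 to 10% serum or platelet lysate through first passage, if permitted.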